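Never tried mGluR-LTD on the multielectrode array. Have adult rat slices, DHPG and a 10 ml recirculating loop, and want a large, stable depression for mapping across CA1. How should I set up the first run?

I'd try 1 mM (RS)-DHPG, or 500 µM (S)-DHPG, for ten minutes. The customary 100 µM (RS)-DHPG is reliable, but only about half-maximal in adult CA1.

1. Recover slices for two hours, remove CA3, and perfuse at 30 to 32°C and 3 ml/min, keeping the reservoir gassed.
2. Stimulate Schaffer collaterals every 30 seconds at half maximum until slopes are stable for 30 minutes.
3. Add 1.8 mg (RS)-DHPG, freshly dissolved in a little loop ACSF and pH checked, assuming the 10 ml includes chamber and tubing.
4. Wash to waste for at least 15 minutes before recirculating fresh ACSF, or the drug keeps returning.
5. Measure at 50 to 60 minutes, normalising each electrode to its own baseline.

Selectivity at 1 mM is uncertain, so check that fibre volleys hold and, later, that mGlu1 plus mGlu5 antagonists prevent the depression. For more depression, repeat the application two or three times with washouts between, and run a matched vehicle slice.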